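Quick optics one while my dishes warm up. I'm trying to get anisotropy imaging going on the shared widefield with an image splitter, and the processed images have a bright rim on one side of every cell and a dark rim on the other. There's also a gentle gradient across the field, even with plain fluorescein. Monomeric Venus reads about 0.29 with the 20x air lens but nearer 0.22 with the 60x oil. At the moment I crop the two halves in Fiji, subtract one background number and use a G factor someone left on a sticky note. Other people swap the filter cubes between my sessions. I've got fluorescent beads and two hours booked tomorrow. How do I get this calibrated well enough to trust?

The rims indicate misregistration, and the gradient suggests G varies across the field. Your 60x reading probably reflects normal high-NA depolarisation, while 0.29 is reasonable for Venus.

Tomorrow, for each objective:

- Check the cube and polariser orientation, then image sparse beads and fit an affine registration, aiming for residuals below 0.2 pixels.
- Image medium alone and subtract that background from each half before registering.
- Image about 1 µM fluorescein at pH 8 to 9. Its anisotropy is nearly zero, so the smoothed parallel/perpendicular ratio gives your G map.
- Calculate r = (Ipar − G × Iperp)/(Ipar + 2G × Iperp), masking dim pixels.

Success means no rims and a second fluorescein dish reading zero throughout. Repeat beads, fluorescein and Venus every session. Use the 20x where possible, or apply a high-NA correction.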